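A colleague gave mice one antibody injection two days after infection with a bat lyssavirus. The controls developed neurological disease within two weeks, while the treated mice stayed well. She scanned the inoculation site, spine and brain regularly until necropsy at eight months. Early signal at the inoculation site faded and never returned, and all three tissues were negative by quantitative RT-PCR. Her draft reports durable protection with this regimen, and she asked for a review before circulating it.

Check the length of follow-up first. A single antibody dose can merely postpone disease, with virus rebounding two to three weeks after dosing and deaths sometimes coming more than two months after infection. That undermines a survival claim when observation ends soon after the controls die.

These mice were watched for eight months, well past the period in which such relapses are expected. Serial scans showed no return of virus at the inoculation site or in the nervous system, and RT-PCR checked for burdens too low to image. Postponed disease is therefore no reasonable explanation for their health, and her reading is right.

She should go ahead with the usual Kaplan-Meier curves and log-rank comparison, and report the surviving fraction with its confidence interval. No extension is needed. Her claim properly covers the virus, antibody, dose and treatment day she tested. Since labs have had mixed results, anyone adopting the regimen should confirm it in their own model. The draft can circulate as written.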